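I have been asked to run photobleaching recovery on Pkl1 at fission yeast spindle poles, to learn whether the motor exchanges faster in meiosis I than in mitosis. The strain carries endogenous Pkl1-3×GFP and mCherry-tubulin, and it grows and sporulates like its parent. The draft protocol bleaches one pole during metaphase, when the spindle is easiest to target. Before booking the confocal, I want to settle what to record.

Ordinarily I would accept good growth and spores as proof that the fusion works, but faulty spindles often finish dividing anyway. I should expect partial Pkl1 loss in meiosis I: a shorter spindle during a prolonged metaphase, then anaphase protrusions, potentially in every zygote. Bleaching at metaphase could therefore measure exchange on an abnormal spindle.

So my first session needs unbleached movies of tagged and untagged cells, with a stack each minute for three to four hours, through spindle breakdown. I need meiosis I, rich-medium mitosis and mitosis on the mating pad, which separates medium from division type. I will split the traces into assembly, plateau and elongation, then compare duration, length and velocity in each. Protrusions need their own count, since pole separation misses them.

I will bleach only in a phase that matches the untagged control, probably late assembly. If recovery outlasts that window, I need another tag, checked the same way. My report must also say that a partly functional fusion may not reflect native Pkl1.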